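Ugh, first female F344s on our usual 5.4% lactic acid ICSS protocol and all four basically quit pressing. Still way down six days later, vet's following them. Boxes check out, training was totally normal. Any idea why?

Most likely 5.4% is too strong for them. Female F344s can need only about a third of the male concentration, despite normal training, and 5.4% can suppress pressing for two weeks or longer. Ordinary acid depression clears within hours, so peritoneal injury is possible. The sex difference is inconsistent across labs, so check it in your own rats.

1. Ask the vet about peritonitis, adhesions or ileus, especially with weight loss, distension or scant feces. Prioritize analgesia and humane endpoints, and necropsy any euthanized rats.
2. Check for a dilution or volume error, including a fixed volume carried over from larger rats. Remake the solution regardless.
3. If they're clinically well, check electrode impedance and try priming stimulation. Quick recovery with reshaping would suggest learned avoidance.

Pause acid testing and report this to your animal care committee. If cleared to restart, pilot naive females from about 0.56% toward 1.8% at 1 mL/kg, requiring next-day return to original baseline before escalating. Match the males' partial drop in maximal rate, and analyze the sexes separately.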